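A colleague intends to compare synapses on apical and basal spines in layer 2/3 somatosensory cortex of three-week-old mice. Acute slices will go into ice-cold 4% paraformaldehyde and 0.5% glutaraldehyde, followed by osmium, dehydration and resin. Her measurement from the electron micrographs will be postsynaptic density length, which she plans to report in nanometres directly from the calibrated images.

The plan is sound. This preparation matters when a conclusion rests on absolute spine head size, since heads come out about a fifth narrower than after high-pressure freezing. Labs disagree on that effect, so such work warrants scaled and unscaled analyses, with a check against frozen tissue if they conflict.

Here, however, the measurement is postsynaptic density length, which shows no detectable difference between the preparations, whatever makes the heads differ. Applying a head multiplier would only inflate it. She should go ahead and report the lengths uncorrected.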